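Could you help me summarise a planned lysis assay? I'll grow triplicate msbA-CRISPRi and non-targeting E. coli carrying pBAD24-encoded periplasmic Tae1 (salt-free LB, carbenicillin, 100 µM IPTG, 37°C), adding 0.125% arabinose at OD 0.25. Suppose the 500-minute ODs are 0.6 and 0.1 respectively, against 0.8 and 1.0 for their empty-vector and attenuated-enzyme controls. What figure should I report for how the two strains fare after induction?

Optical density works best on evenly suspended bacteria of similar size and shape, where scattering tracks intact biomass. Depleting MsbA disrupts lipopolysaccharide transport and can alter both growth and cell shape, so equal ODs need not mean equal cell numbers in these strains. Dividing each by its own control removes much of that difference. Swelling or debris after induction could add some error, but is unlikely to create a sixfold gap. Moreover, the non-targeting culture falls from 0.25 to 0.1, indicating net lysis, while the knockdown rises to 0.6. Salt-free LB suits the method because cells with weakened walls have little osmotic protection and readily burst.

The comparison also assumes similar enzyme doses, and the knockdown could conceivably make less Tae1. However, both strains share the plasmid, promoter, arabinose, IPTG and induction density. The knockdown control also reaches 80% of the other strain's density, which argues against a broad failure of protein synthesis or export. Turning net lysis into nearly normal growth would probably require a substantial drop in dose, and nothing here points to one. A Tae1 blot would support a later mechanistic claim, but is not needed to describe this outcome.

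Taking 0.8 as the control value for the knockdown and 1.0 as that for the non-targeting strain, the figure to report is OD at 500 minutes relative to each strain's own control: 75% for msbA-CRISPRi (0.6/0.8) versus 10% for non-targeting (0.1/1.0), a 7.5-fold difference. These values should be labelled relative OD, since they do not measure percentage survival. The knockdown is substantially protected, increasing its OD 2.4-fold after induction, while the non-targeting strain lyses and loses 60% of its OD at induction.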